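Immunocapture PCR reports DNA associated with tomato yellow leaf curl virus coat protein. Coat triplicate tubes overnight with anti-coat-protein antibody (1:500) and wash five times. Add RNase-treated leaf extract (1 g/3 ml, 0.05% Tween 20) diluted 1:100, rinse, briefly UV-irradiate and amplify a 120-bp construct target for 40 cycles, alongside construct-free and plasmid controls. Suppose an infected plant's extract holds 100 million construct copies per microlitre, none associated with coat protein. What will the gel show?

The antibody enriches coat-associated DNA, but PCR amplifies any target left in the tube, including free DNA adsorbed to the plastic or antibody. The diluted extract contains a million copies per microlitre, or roughly 50 million in a 50 µl load. Even 0.01% retention leaves about 5,000, and 40 cycles can detect a handful. Brief UV exposure will leave many 120-bp targets intact.

The gel will therefore very probably show a 120-bp band despite the absence of coat association. Neither listed control exposes this background. Run the same extract in tubes coated with non-immune antibody, include extract spiked with equivalent naked DNA, and require clear enrichment over both by qPCR.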